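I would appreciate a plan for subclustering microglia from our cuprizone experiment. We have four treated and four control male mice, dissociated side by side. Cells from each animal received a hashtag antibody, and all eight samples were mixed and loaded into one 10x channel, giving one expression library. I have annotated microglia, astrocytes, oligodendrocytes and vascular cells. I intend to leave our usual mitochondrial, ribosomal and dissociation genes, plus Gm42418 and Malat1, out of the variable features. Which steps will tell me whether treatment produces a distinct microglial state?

Your usual list is a sound starting point. Extra screening matters when each condition has its own library, because genes such as Cmss1 and Cdk8 can rise throughout one library and imitate a treatment state. In that design, you would exclude them and search unrelated cell types for a shared shift. Your eight mice went through the same capture, amplification and sequencing, so no difference between libraries exists to separate treated cells from controls. Go ahead with the standard analysis.

1. Assign cells to mice from their hashtags. Remove those with multiple tags or no clear tag, and check that every animal contributes a reasonable number.

2. Subset the microglia and inspect total counts, detected genes and mitochondrial fraction for each mouse. Remove damaged cells and remaining doublets.

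3. Normalize, select variable features afresh, and take out your listed genes while keeping their counts. About 2,000 remaining features will serve.

4. Scale, run PCA, and choose components using the elbow plot and loadings. Build the neighbor graph and cluster at several resolutions. Do not integrate by treatment, since that could erase the response you want to see.

5. Keep clusters that are stable and have coherent markers. Tabulate them by hashtag, because a treatment state should recur across treated mice. One drawn almost wholly from a single mouse may reflect that animal or its dissociation.

6. Calculate each state's fraction of the microglia in each mouse, and compare the four treated values with the four controls, for example with propeller. For expression changes, sum raw counts per mouse and use edgeR or DESeq2.

The mouse is your unit of replication, so base the conclusion on agreement among animals.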